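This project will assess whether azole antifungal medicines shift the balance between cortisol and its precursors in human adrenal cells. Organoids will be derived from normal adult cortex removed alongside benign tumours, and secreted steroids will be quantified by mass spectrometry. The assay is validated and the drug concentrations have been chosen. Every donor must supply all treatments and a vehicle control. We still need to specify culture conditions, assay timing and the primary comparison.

All organoids will be formed by self-assembly in suspension. Dissociated cells will enter low-adhesion 24-well plates at approximately 30,000 per well, in growth-factor-supplemented organoid medium without matrix. Feeding will occur at three-day intervals and preserve the floating material. Conventional Matrigel embedding would jeopardise complete treatment sets, because it leads to adherent growth and the loss of most cells at passage. The likely explanation is that these weakly proliferative cells need to move together to form organoids.

Splits will follow each donor's fold expansion, defined as the harvest count divided by the seeding count. Dosing will take place by passage three, before expansion falls away, and greater demand will be met with additional initial wells.

Once ACTH responsiveness is confirmed, precursor-to-cortisol ratios will be compared with vehicle within each donor. Conclusions will cover fasciculata-like function only, as suitability for aldosterone questions is unknown. The case against Matrigel is descriptive, so any proposed matrix will first be compared with suspension for post-passage recovery using surplus cells.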